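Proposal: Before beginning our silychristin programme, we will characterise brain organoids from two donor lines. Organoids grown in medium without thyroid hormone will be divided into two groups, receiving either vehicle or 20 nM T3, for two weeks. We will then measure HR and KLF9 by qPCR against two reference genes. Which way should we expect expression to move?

Review: Gene expression is standing in for hormone supply, so I considered whether its direction can be predicted. Such predictions become unsafe when a drug disturbs the hormone's entry or breakdown, several steps from the readout. In brain organoids, chronic treatment with the MCT8 blocker silychristin plus T3 can, for unknown reasons, lift these transcripts above T3 alone. Blockade therefore has to be judged by reduced T3 depletion from the medium.

Neither group here receives an inhibitor, however. The comparison is between hormone and no hormone, read on well-established targets of its receptor. Expect both transcripts to rise with T3, and run the qPCR as proposed.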